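Can putting more drug into a medicated film make less come out? It can, when a slowly disintegrating gel carries fast-dissolving particles of a poorly soluble drug. The drug probably precipitates before it escapes. More generally, substances that shun water can gather into forms that contribute little to whatever is being measured.

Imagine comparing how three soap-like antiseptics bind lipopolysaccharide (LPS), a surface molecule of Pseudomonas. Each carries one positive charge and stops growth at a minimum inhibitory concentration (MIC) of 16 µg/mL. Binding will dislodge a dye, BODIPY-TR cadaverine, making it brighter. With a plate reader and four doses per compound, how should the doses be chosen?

Soaps are natural clusterers, so abundance may work against them too. The antiseptic dose is the film's loading, and brightness is the drug released. Overloading could make a good binder look feeble. A film can be reformulated, but here the simple thing to change is the dose.

With E. coli LPS, such compounds can give a considerable signal at a quarter of the MIC and a falling one from about twice it. The freed dye probably crowds into tiny clusters of compound and LPS, where it dims itself. Controls lacking LPS cannot reveal that.

For Pseudomonas this remains a suspicion, so titrate one antiseptic up to 64 µg/mL with LPS present and look for a peak. Start the comparison at 2, 4, 8 and 16 µg/mL, move lower if necessary, and compare equal molar concentrations on the upward slope.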